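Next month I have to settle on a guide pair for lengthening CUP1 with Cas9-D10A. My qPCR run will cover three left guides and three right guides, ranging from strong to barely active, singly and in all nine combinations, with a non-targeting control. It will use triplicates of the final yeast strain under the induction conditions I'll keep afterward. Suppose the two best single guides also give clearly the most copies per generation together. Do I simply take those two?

Yes, I take them. The time to worry about combining the two best guides is when they have been picked from solo results and no other partners have been tried. At native CUP1, that can miss a faster pair containing a moderate or almost inactive guide.

My run includes all nine combinations, though. Every weaker partner will already have had its chance, in the strain and conditions I'm going to use. I would be choosing on the measured speed of the pairs themselves, and that choice holds whatever makes some guides cooperate better than others.

It wouldn't matter if the winning pair came in below the sum of its solo rates, or if a slower pair came in above its own sum. I want copies added per generation, which is final minus starting copy number, divided by the generations grown. The pair that leads on that number is the one I need.

I'll record both guide sequences and nick positions, freeze the strain, and begin the expansion with those two guides.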